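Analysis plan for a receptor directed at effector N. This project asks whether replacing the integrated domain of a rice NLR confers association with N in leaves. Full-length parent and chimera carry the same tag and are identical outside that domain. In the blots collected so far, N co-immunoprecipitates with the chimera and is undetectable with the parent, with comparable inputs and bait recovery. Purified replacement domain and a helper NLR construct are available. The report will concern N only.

We will compare recovery of N by chimera and parent on the same blot, and attribute a reproducible gain to the domain replacement. That attribution would be unsafe for an effector that already came down with the parent, as a receptor's original effector can keep associating through the unchanged regions after a swap. Such a case calls for a domain-deleted receptor. Here the parent contains all of those regions and does not recover N, so it already supplies the negative comparison and the standard analysis applies.

1. We will repeat the paired pull-down in independent infiltrations, with identical extraction, washes and exposure. Each repeat will be shown with its inputs.
2. We will accept a repeat only when N accumulates similarly in both samples and both baits are recovered intact. If accumulation drifts, we will adjust the Agrobacterium density and rerun it, because a missing band means little when protein is scarce.
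3. We will test the chimera against a stable control protein confirmed not to bind the replacement domain in vitro. A mutant of N will qualify only after that check, since several interface changes may leave binding intact.
4. We will assess direct binding between N and the purified domain by analytical gel filtration, running each protein alone and then the mixture. This addresses the possibility of a bridging plant protein.
5. We will score cell death separately for parent and chimera with N and the helper, including infiltrations that omit N or the helper. If the chimera causes death without N, we will try a different helper allele.
6. We will report gained association if N consistently accompanies only the chimera and the control protein does not. We will describe this as engineered recognition if direct binding and effector-dependent cell death accompany it. Should death be absent, the conclusion will remain association alone.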